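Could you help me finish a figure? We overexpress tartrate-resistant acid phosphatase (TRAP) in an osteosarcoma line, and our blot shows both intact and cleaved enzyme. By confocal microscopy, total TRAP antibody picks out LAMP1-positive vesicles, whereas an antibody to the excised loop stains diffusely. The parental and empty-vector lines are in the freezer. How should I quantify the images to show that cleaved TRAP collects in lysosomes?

Thaw those two lines first, because your conclusion depends on them. The TRAP loop can adopt open and closed conformations, so intact enzyme in a vesicle might escape your loop antibody while reacting well on a denaturing blot.

Choose a line whose reducing blot shows precursor and no detectable cleaved TRAP. Cathepsin K inhibition is no substitute, as cleavage can survive it. Stain and image that line exactly as you do the overexpressers.

For each antibody, calculate 100 × SD / mean of cytoplasmic intensity in summed stacks, omitting nuclei, and the 3D Pearson correlation with LAMP1. Compare the antibody gap between lines over three or more independent cultures.

If the control also has loop-negative TRAP vesicles, or neither line qualifies, label the figure "TRAP lacking an accessible loop epitope" and leave the isoform open. If only cleaving cells have them, confirm your interpretation by blotting isolated vesicles. Masking is an inference from one cell background, so also check knockout staining and reactivity with both endogenous and introduced TRAP.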